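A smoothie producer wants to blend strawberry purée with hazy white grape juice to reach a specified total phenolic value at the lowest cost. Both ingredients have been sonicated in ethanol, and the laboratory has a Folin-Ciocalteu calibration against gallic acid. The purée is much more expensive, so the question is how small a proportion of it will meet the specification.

Assuming responses add, the purée fraction is (T − G) / (S − G), where T is the target and S and G are the strawberry and grape values.

Each value comprises a dissolved response, D, and a particle-associated response, P, which can persist after sonication. Reading a cloudy tube gives D + P plus light scattering. Clearing the extract first, by membrane or fast centrifugation, removes the scattering but leaves only about D. The missing share, P / (D + P), can approach a third and varies between samples, so it will not reliably cancel in the blending equation.

Particles probably contribute colour during the reaction, whereas scattering matters only during reading. They should therefore be removed between those stages. Resuspend the extract, react it fully, filter through 0.22 μm nylon and read promptly at 760 nm, matching timing and handling for standards and blanks. Obtain S and G as dilution factor × (blank-corrected absorbance − intercept) / slope.

This picture has limited experimental support, so estimate P for each ingredient by running both orders.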